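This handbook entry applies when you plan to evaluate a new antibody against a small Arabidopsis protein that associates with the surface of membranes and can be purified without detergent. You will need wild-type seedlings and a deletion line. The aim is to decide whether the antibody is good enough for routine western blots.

1. Run equal boiled and unboiled portions of both extracts in SDS buffer. Boiling erases the signal of Helicobacter pylori ComFC, another small membrane-associated protein, with one antibody. Your target needs its own check.
2. Use cold extracts, protease inhibitors and prompt loading, because unheated proteases can remain active.
3. Identify the band by its absence from the deletion line, because unboiled proteins can migrate oddly.
4. If neither portion shows it, spike folded, purified target into unboiled extract to gauge sensitivity.
5. Omit boiling if it weakens the band. Otherwise, keep it.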